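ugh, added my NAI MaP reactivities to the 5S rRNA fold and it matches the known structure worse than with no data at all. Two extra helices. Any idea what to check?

If you probed cells or ribosomes, my bet is protection being mistaken for pairing. Bound proteins and loop E's noncanonical pairs keep parts of 5S unreactive. Check whether the extra helices cover those positions. If so, set them to -999 (no data) and refold, or probe deproteinized RNA refolded with magnesium, where loop E may still stay quiet.

Next, overlay the reactivities on the known structure. Peaks consistently beside the loops suggest a numbering offset, so match the profile to your FASTA. Flat ends suggest primer sites, which also need -999. If treated mutation rates barely exceed the control, normalization is amplifying noise, and you need fresh NAI. If you used TGIRT-III, As may read weakly and look paired, so try masking them if exposed loop As are quieter than other loop bases.

If the profile looks right, try halving the folding slope and intercept. Helices that vanish were probably forced by overweighted data.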